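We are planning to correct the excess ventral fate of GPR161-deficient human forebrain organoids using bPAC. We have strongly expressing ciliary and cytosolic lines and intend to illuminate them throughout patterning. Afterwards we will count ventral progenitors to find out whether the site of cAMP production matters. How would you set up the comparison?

Most people would compare the two lit lines, assuming the cytosolic one stays ventral. However, prolonged cAMP elevation from either site can dorsalise these organoids, so two successful rescues could look like no effect.

Treat both as active treatments, and include dark cultures of each plus the lit and dark parent. Calculate each line's dark-minus-light ventral fraction, then estimate the difference between those changes with a confidence interval. Evidence on relative potency is thin. To seek specificity, lower the light or expression and measure cAMP in both compartments.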